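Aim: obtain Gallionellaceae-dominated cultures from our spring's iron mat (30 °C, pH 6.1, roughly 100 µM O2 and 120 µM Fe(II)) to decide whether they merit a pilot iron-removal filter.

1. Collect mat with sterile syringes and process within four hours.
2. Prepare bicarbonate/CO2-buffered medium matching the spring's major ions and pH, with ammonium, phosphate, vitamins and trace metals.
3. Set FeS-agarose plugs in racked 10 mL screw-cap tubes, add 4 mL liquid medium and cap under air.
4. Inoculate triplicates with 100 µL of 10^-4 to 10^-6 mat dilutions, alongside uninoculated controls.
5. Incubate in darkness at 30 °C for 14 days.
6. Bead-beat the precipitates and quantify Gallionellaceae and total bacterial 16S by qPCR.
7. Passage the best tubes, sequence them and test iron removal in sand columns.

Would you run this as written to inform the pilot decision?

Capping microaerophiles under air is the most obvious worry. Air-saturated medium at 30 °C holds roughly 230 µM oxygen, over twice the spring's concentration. That applies only at the surface, though, because FeS consumes oxygen from below. Where will the cells actually sit? Iron oxidizers cling to their own heavy oxides, which sink in liquid. Here they will settle directly on a flat FeS plug, where oxygen is probably almost absent. Too little oxygen is therefore the greater risk, and the air should stay.

Unchanged, the tubes would probably turn orange while Gallionellaceae remained a minority of the 16S copies. Triplicates would agree and sterile controls would be clean, so you could conclude that these organisms compete poorly and abandon a worthwhile pilot.

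I would give them somewhere else to land. Pour a 1–2 mL base of medium with 0.5% agarose, then set 0.5–0.8 mL of FeS-agarose to one side at 45°, leaving an FeS-free shelf under the 4 mL of liquid. Check uninoculated shelves against 100 µM oxygen and 120 µM Fe(II), then run the enrichment and harvest from the shelf.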